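On a quick reading, I'd have said that a sugar failing two binding tests doesn't bind the protein. But one test tethers the sugar, blocking part of it, and the other only watches for displacement of a known ligand. A separate pocket that needs the blocked part escapes both.

Deep-sea clams offer something similar. Every station can yield only small shells although larger adults exist, perhaps buried too deeply or scattered too thinly for the gear. In both cases, the observations agree because they leave out the same thing.

Now for the cats.

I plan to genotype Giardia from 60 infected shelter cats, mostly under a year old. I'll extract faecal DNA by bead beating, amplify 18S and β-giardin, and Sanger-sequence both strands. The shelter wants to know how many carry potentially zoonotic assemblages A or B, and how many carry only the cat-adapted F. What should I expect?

"Only F" is a claim of absence, resting on two tests of one kind. Whatever both tend to overlook will look absent twice.

A cat can carry a mixture, and each PCR probably favours some members over others. My two loci are like the two binding tests, and a poorly amplified assemblage is the unseen pocket. Reading the second strand is another station with the same gear. So I expect plenty of tidy F sequences and a zoonotic count that may be too low.

Neither analogy tells me what goes missing. That is a fact about these assays, known from limited evidence: both often miss B, so clean, matching F sequences don't exclude it. I'll add glutamate dehydrogenase (GDH) for every cat, since it can reveal B despite often failing to amplify. Reliable A or B at any locus counts as positive. F twice with a failed GDH stays undetermined, and I'll report the zoonotic frequency as a minimum, beside the number undetermined.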